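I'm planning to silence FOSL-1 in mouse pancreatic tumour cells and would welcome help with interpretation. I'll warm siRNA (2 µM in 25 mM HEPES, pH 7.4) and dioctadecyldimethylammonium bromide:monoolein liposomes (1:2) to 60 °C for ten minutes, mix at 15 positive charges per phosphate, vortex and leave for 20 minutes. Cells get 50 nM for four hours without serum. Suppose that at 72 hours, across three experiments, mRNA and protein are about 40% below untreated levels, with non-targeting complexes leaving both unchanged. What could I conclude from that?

Let's start with how much siRNA reaches the cells. Could much of it remain unbound? At 15 positive charges per phosphate we have a large excess of cationic lipid, so binding should be nearly complete. Any unbound fraction would only weaken the knockdown, and could not create the fall we see.

Next we have the warming step. At 60 °C in low salt, some duplex could melt, depending on its sequence. Complementary strands can reanneal on cooling, however, and any lasting loss would again reduce potency without producing a false positive.

Now we ask what separates treated from untreated cells besides the sequence. Lipid exposure, and possibly serum withdrawal, could alter a stress- and serum-responsive gene such as FOSL-1. The non-targeting complexes share both and leave mRNA and protein unchanged, so neither explains a 40% drop. A sequence-specific indirect effect is possible, but direct cleavage of the matching transcript is far likelier.

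We can conclude that these complexes deliver active siRNA and give reproducible, sequence-dependent partial silencing of FOSL-1, about 40% for both mRNA and protein at 72 hours. That is a population average at one time, so it need not be the peak, and it doesn't distinguish modest silencing in every cell from strong silencing in some.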